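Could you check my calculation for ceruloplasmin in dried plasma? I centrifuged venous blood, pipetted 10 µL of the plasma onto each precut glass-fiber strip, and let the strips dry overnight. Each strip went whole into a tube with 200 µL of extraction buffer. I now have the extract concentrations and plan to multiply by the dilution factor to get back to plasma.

Go ahead and multiply by 200/10, or 20. Sampling position matters when whole blood separates along a glass-fiber strip and only part of the plasma zone is analyzed. There, the band nearest the red cells gives disproportionately high protein recovery, so you would discard 5 mm and take the next 15 mm.

Your plasma was separated in a centrifuge, and the entire measured volume went into the tube. Its distribution along the strip cannot bias your sampling, and trimming would only lose material. Check extraction recovery against liquid plasma as usual.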